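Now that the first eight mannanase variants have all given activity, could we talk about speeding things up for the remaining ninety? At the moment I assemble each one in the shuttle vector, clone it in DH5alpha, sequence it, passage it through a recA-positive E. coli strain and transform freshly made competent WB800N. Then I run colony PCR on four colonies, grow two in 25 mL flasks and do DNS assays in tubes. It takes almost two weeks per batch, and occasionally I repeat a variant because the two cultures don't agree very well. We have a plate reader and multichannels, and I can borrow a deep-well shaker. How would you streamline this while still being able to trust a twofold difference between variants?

I'd move everything into 96-well format and spend some of the saved effort on replication.

- Clone directly into a recA-positive strain such as TG1, which supplies the multimers Bacillus needs without a second passage. If constructs rearrange, keep DH5alpha and transform rolling-circle amplified plasmid.
- Sequence while you transform, and drop routine colony PCR.
- Consider a markerless host such as KO7 (delete wprA to match all eight proteases). WB800N has chromosomal bla, ColE1 and cat sequences where shuttle vectors can integrate, which could lower gene dosage and might explain your mismatched cultures.
- Freeze one large batch of competent cells in single-use aliquots with 10% glycerol, and test one first.
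- Grow three or four colonies per variant as overnight precultures, then dilute 1:50 into 0.6 to 0.8 mL in square deep wells under breathable seals. Use about 300 rpm on a 50 mm orbit, or 900 rpm on 3 mm.
- Spread replicates across plates and positions, with four parent and two empty-vector wells per plate.
- Run DNS in sealed PCR plates (95 °C, five minutes), transfer and read at 540 nm. Include mannose standards, time-zero blanks and two dilutions, since saturation hides real differences. Wide-bore tips help with viscous mannan.

Pilot this with your eight existing variants. A coefficient of variation below about 20% between cultures makes twofold differences readily detectable. If it's worse, reassay the same supernatants to separate assay noise from culture noise.

Finally, confirm the best ten in flasks, with a gel to distinguish better secretion from a better enzyme. If you keep WB800N, check these, your parent control and any discordant clones for free plasmid by miniprep and digest.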